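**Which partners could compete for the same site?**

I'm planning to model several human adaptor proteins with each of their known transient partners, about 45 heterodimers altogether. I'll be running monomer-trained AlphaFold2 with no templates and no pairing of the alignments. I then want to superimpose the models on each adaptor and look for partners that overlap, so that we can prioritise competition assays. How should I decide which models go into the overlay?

**Best answer**

Screen them by interface energy before you superimpose anything. A misplaced partner can create a false overlap or hide a real one. It is tempting to trust pTM or interface pLDDT, but over a pool of such heterodimers the two are about level, and energy beats both at recognising which poses are near-native.

Use Rosetta FastRelax with backbone and side chains tethered to their input coordinates and constraint ramping disabled. Pass the output to InterfaceAnalyzer with REF15 and read off the cross-interface binding energy. Start by accepting values of −16 Rosetta units or less.

Experience with this varies among labs, so run the same procedure on twenty to thirty solved complexes resembling yours. Give the models CAPRI grades, confirm or move the cutoff, and compare ROC AUCs for energy, interface area and the two confidence measures, with a bootstrap over complexes. Stay with energy unless one of the cheaper scores clearly matches it. Then overlay the models that pass, and assay the overlapping partners first.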